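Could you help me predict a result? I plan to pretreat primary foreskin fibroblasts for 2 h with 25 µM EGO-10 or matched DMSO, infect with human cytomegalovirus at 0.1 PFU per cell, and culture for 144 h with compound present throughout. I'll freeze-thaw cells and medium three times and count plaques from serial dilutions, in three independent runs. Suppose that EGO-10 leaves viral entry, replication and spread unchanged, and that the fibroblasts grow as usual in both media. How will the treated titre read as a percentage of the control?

The final titre depends on how much infectious virus the cultures make and how much survives to be counted. At 0.1 PFU per cell, about 10% of cells are infected initially. A cytomegalovirus cycle takes roughly 72 to 96 h, so 144 h covers the first round and much of a second. Uninfected cells may be running out by then, which could hide a modest delay, but identical replication and spread would bring both cultures to that limit together.

Six days of compound exposure could in principle kill fibroblasts and imitate an antiviral effect. Halving the yield would require losing roughly half the productive cells, or a comparable share of their output. That is incompatible with normal growth and unchanged replication, so toxicity does not alter this prediction.

Compound will also travel with the lysate into the plaque assay. For a rough yield of 100,000 to 1,000,000 PFU per mL, countable wells will need dilutions of about 1,000- to 10,000-fold. These reduce 25 µM to at most 25 to 2.5 nM, far below a concentration that already leaves infection unaffected. Carryover is therefore negligible.

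Three freeze-thaw cycles may destroy an appreciable share of this enveloped virus. However, equal fractional losses cancel: if half survives in each arm, the ratio is unchanged. A bias would require EGO-10 to alter virion survival during freezing, and nothing given suggests that it does. DMSO, which could offer slight cryoprotection, is matched.

The treated titre should therefore read about 100% of the DMSO control. Counting 50 to 100 plaques per sample alone gives roughly 15 to 20% uncertainty in a ratio, so individual runs might fall around 70 to 140%, with no consistent direction across the three.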